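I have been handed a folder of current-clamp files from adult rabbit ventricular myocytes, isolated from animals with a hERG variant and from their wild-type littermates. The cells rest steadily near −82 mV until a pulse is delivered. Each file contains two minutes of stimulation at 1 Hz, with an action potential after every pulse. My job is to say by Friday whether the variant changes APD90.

Could the stimulus be erasing anything? I would worry about that in spontaneously active preparations, where an imposed beat can arrive before genotype differences in late-diastolic voltage emerge. There I would also analyse unpaced duration, take-off potential and upstroke speed.

These myocytes, though, sit at a steady resting potential, leaving nothing for a pulse to pre-empt. With no missed beats, I am not selecting for short action potentials either.

I will run the ordinary paced comparison, averaging ten consecutive steady-state beats per cell and testing APD90 between genotypes with cells nested within rabbits.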